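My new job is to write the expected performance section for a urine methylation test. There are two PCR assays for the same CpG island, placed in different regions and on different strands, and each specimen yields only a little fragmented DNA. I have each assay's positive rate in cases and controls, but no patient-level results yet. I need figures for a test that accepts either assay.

Copying the better assay's figures would probably understate both detections and false alarms. These assays sample separate, scarce molecules, so I should expect substantially different patients to test positive. From rates a and b, I will calculate U = a + b − ab, as though they were independent. With M as the larger rate, my forecast is M + 0.7(U − M), modestly discounted for shared shedding. I will do this separately for cases and controls. Support for 0.7 is slim, so I will compare my forecast with paired results from actual urine.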